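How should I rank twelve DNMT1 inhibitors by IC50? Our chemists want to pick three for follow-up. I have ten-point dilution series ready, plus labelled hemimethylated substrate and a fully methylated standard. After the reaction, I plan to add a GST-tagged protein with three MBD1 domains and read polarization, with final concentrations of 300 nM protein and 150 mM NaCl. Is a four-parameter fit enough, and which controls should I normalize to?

The usual approach is to scale between vehicle and no-enzyme wells and fit a logistic curve, but in your buffer those controls may read almost alike. Three-domain GST-MBD1 has essentially no preference for product at 150 mM NaCl, probably because the added domains favour nonspecific electrostatic binding. You would be ranking noise, or changes in DNA binding by DNMT1 itself.

**Move detection to about 400 mM NaCl and 1.5 µM MBD1 fusion before spending your compounds.** Competitor DNA has not been tested as a way around this.

1. Confirm those conditions with your own DNA, as reports from other groups are mixed. Titrate substrate and product separately to several micromolar fusion, covering 150 to at least 400 mM NaCl. Take a salt level with a high Kweak/Ktight where product still almost saturates, and work near √(Kweak × Ktight).
2. Check that 0–100% product mixtures respond linearly. From replicate endpoints, calculate Z′ = 1 − 3(SDhigh + SDlow)/|meanhigh − meanlow|, aiming above 0.5.
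3. Incubate DNMT1, SAM, compound and 40 nM substrate in 20 mM HEPES, pH 7.4, with EDTA and DTT at 0.5 mM each. Omit NaCl, which inhibits the enzyme. Match the solvent across wells, and stay in the linear part of the reaction.
4. Add an equal volume of 3 µM fusion in 800 mM NaCl, or double whatever final concentrations you selected. Besides making detection selective, this quenches DNMT1 and releases it from the probe. Read after 10–15 minutes.
5. Convert readings to product fraction F using the standards, with no-enzyme wells as the zero check. Calculate inhibition as 100 × (1 − F/Fvehicle), then apply your four-parameter fit.
6. Repeat each dilution series on an enzyme-free 1:1 mixture of substrate and product. A compound that shifts this signal interferes with detection, so its apparent IC50 needs an independent assay.

Pick your three from the compounds that pass that last check, treating differences within replicate error as ties.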